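A plant hormone receptor rebuilt to recognise the fungicide mandipropamid still answers weakly to high doses of its original hormone, probably because its pocket keeps some affinity. Two supposedly independent switches in one cell therefore cross-talk.

Similarly, E. coli lacking an enzyme that supplies a surface sugar's precursor still leak potassium when attacked by colicin N, a protein needing that sugar. Possibly enough receptor survives, since blocking the sugar's attachment stops the leak. Both modifications leave activity where none was expected.

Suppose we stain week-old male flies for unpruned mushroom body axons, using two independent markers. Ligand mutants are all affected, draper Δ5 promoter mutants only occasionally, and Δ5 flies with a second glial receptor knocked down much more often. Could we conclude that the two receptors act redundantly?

That inference treats an impaired component as absent, so any remnant's work gets assigned elsewhere. Δ5 resembles the sugar supply mutant, as it still makes some Draper. The knockdown could be weakening that same pathway, making a helper look like a substitute.

Lowering a dose can cure the hormone cross-talk, but here the protein must go. Δ5 spares most mushroom bodies, while a coding null spares none.

1. Obtain a coding null and verify protein loss in pupal brains.
2. Score it beside Δ5, the ligand mutant and wild type.
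3. If it matches the ligand mutant, the gap needs no second receptor. Otherwise, repeat the knockdown in the null.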